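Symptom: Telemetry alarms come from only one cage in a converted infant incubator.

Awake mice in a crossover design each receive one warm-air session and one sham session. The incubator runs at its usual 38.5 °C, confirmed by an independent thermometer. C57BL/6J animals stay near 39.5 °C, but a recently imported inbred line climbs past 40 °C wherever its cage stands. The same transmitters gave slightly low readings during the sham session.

Cause: The overheating is probably real. Strains can require air temperatures about 5 °C apart for an identical body temperature, and one that rests cooler can still run hotter when warmed.

Remedy: Stop heating, and immediately take out and cool animals showing distress or reading 40.5 °C. Trimming one degree may be insufficient. On another day, start two or three fresh mice near 33.5 °C, checking at five-minute intervals. Whenever they stabilize below target, go up 0.5–1 °C. Give this line whichever setting keeps every individual at 39–40 °C all session.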